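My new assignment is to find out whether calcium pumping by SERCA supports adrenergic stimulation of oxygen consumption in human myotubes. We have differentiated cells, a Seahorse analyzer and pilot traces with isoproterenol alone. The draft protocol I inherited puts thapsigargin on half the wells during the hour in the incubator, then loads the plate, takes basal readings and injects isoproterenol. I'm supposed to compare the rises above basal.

The draft's basal readings would already contain the drug's effect. In adipocytes, thapsigargin can lift resting respiration while leaving the stimulated peak alone. If myotubes do likewise, I'd see a smaller rise and call it inhibition, with no untreated reading from those wells to correct me.

So the drug has to go in during the run:

1. I'll record untreated respiration, B.
2. I'll inject thapsigargin or vehicle and read every six minutes for about an hour to get D.
3. I'll inject isoproterenol and follow it to the peak, P.

From group means, my sensitive fraction is 1 − (P − B)drug / (P − B)vehicle. If P − D falls while P − B holds, I have shown only a baseline shift. If P − B falls too, SERCA dependence becomes plausible, provided the cells are healthy.

The evidence for this shift is limited and comes from cultured mouse UCP1-knockout brown adipocytes. Muscle may differ, so I'll inspect D − B myself. I'll also run parallel FCCP wells to check for a respiratory ceiling and seek confirmation by knockdown.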